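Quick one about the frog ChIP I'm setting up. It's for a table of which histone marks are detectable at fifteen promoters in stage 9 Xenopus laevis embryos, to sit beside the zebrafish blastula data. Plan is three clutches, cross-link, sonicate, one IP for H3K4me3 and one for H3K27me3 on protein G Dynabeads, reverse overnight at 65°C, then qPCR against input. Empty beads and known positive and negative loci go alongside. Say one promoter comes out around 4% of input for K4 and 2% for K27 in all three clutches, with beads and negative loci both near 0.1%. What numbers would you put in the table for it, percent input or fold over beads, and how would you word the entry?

I'd start with what each number is divided by. Percent input compares recovered DNA with the starting material at the same amplicon. Fold over beads divides by a tiny, noisy background: if beads drifted from 0.1% to 0.05%, the enrichment would double with no change in the IP. Empty beads can also understate background, since they omit nonspecific binding by the antibody. Here, though, the negative loci are also near 0.1%, so the signals are about 40 and 20 times background by either measure. Both are comfortably detectable.

I'd then think about what finding both marks means. A stage 9 embryo has thousands of cells with regional differences, and separate IPs average over them. K4 in some cells and K27 in others could give exactly these numbers. That would matter for a claim of bivalency, which would need sequential ChIP. But your table asks which marks are detectable at each promoter, and that answer is the same whether or not they share a nucleosome or a cell.

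So I'd tabulate percent input, giving the mean and spread across the three clutches, with the controls alongside. My entry would read: "H3K4me3 and H3K27me3 both detected in 3/3 clutches (about 4% and 2% of input, respectively; beads and negative loci about 0.1%)." I'd add a footnote saying, "Separate IPs on whole-embryo chromatin; co-occupancy not tested." Beside the zebrafish data, I'd compare the detected or not detected calls, since the percentages depend on the antibody and chromatin preparation and aren't a common scale across marks or species.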